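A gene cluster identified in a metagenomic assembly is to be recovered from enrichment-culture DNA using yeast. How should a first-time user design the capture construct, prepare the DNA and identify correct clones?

Use transformation-associated recombination (TAR) with a counterselectable vector, after checking that the target is abundant enough to capture.

1. Verify the assembly by read mapping or long reads, and estimate abundance by qPCR. If the organism is below roughly 10%, consider enriching further.
2. Choose a vector with CEN/ARS, a yeast marker and elements for your expression host. pCAP03 with yeast VL6-48N suits Streptomyces expression.
3. If the flanks amplify, place unique 1 kb arms on either side of the whole pADH1-URA3 cassette, in genomic orientation, with a unique PmeI site between promoter and gene. Long arms probably recombine better, though the gain in mixed DNA is uncertain, and 5-FOA still kills cells with reclosed vector. The cheaper option is two unique 50 bp hooks flanking that PmeI site. Either way, preserve the URA3 reading frame, sequence the construct and linearise completely.
4. Extract DNA gently, using wide-bore tips and no bead beating, aiming for fragments longer than the cluster. Cut just outside the arms or hooks with Cas9 or an enzyme that spares the cluster, since nearby ends greatly improve capture.
5. Transform spheroplasts with about 0.5 µg vector and 2 µg DNA. Select in sorbitol top agar lacking tryptophan and containing 5-FOA, alongside vector-only and circular plasmid controls.
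6. After four to six days, restreak and screen about 100 colonies in pools for an internal gene, then check both junctions.
7. Electroporate positives into E. coli DH10B and sequence the whole plasmid, as enrichments can contain related strains.

If the target is scarce, assemble overlapping 5 to 10 kb PCR products or synthetic fragments in yeast instead.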